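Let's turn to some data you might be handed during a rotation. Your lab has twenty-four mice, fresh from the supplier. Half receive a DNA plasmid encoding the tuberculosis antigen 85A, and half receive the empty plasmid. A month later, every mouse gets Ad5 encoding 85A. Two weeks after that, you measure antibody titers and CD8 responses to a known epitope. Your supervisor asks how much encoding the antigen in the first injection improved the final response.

Before subtracting anything, ask whether the control injection could have handicapped the vaccine that followed it.

When does that happen? It happens when empty Ad5 comes before an Ad5 vaccine. The mouse becomes immune to the carrier, and its antibody and CD8 responses to the encoded antigen usually shrink or disappear. Against such a control, a prime looks too good. The literature is mixed, and antibodies occasionally go up, so with that design you would use buffer-first mice as your reference and check the vector's effect yourself for each outcome.

Now look at what our animals got first. It was a plasmid. Naked DNA has no adenoviral capsid, and this empty backbone gives the mice no immunity to Ad5. Both groups meet the virus for the first time at the boost. The empty plasmid is therefore the right control, and it also matches any innate stimulation from the DNA itself. We can do the ordinary analysis.

First, confirm from the records that the groups had the same amount of DNA, the same boost, and the same routes and dates.

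Second, see whether the measurements lie within the range of the assays. If a serum is still positive at the last dilution, dilute it further and run it again.

Third, take log10 of each titer and subtract the control mean from the primed mean. Put a two-sided 95% confidence interval around that difference, then convert it back to a ratio. Remember that 0.3 on this scale is about twofold, and 1 is tenfold.

Fourth, handle the CD8 data on their own. Subtract each animal's unstimulated background and compare the groups, again with an interval.

Then take those two estimates to your supervisor. They measure what the antigen in the prime contributed, and you need no extra mice to say so.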